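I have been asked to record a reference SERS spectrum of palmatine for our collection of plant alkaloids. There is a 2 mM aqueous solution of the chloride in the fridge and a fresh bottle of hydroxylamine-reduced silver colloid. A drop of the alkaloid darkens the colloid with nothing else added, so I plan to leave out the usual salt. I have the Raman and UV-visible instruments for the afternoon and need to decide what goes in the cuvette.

Most people would start at 10 µM or more to fill the surface. But this cation is also doing the aggregating, so its dose decides which clusters form. Its relative berberine, on such silver, peaks sharply near 1 µM, is several times weaker at 10-100 µM and is undetectable at 0.1 µM. That pattern rests on one compound and one recipe, so I must find palmatine's optimum myself.

I will prepare 0.1, 1, 10 and 100 µM final concentrations, each from one volume of a twentyfold stock and nineteen of fresh colloid. At equal times after mixing, I will integrate one resolved Raman band and record extinction. I want the strongest aggregate band, which for berberine lies near 700 nm. The darkening I saw settles nothing, because overdosed silver aggregates too. A monolayer estimate is also too uncertain to pick the dose.

Then I will add points around the best decade and record the reference there. If it looks feeble, I will try less palmatine before blaming the bottle.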